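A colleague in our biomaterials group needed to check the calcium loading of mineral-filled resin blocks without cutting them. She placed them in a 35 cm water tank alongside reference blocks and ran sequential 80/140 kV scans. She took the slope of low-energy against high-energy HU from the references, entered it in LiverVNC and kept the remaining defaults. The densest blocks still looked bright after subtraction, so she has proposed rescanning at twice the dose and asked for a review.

More dose will reduce noise but leave this brightness. The likely cause is the default iodine beam-hardening correction, which treats her slope as a head-sized iodine ratio. Her slope already includes the tank, so size has been counted twice. At this diameter, that leaves calcium unsubtracted and can make loading appear roughly a fifth low.

She should disable the correction, retain the tank slope, select fat and resin as basis materials, and recalibrate enhancement HU against the reference concentrations. Virtual non-contrast values should then match an unfilled block, which may itself read around 55 HU. Any excess that grows with loading shows that the ratio remains too high, while a growing deficit shows that it is too low.

She should also measure the slope in a smaller tank, as the evidence behind this diagnosis covers just one scanner. Ratios can increase with diameter in sequential scans but decrease with a split filter, where the same default can drive blocks to either end of the HU scale. Each size and technique needs its own calibration.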